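A pharmacologist handed an "uncoupled" β2 adrenergic receptor would expect a flat dose-response curve. When overexpressed, however, the mutant gives a substantial calcium signal despite reaching the cell surface poorly. Probably a few receptors suffice once the cell amplifies their output. In general, a mutant's label doesn't tell you how much it can still do.

**Apply the idea**

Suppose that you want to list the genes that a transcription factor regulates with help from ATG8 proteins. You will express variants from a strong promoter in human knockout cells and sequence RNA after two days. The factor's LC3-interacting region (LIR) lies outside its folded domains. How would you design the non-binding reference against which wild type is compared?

This design measures by subtraction from a disabled reference. Any activity left in the reference gets subtracted too, shrinking the difference.

| Receptor assay | Gene survey |
|---|---|
| "Uncoupling" mutation | Customary alanines at LIR positions 0 and +3 |
| Remaining surface receptor | Remaining ATG8 binding |
| Calcium response | Target transcription |

With the customary mutant, ATG8-dependent genes could therefore drop off your list.

**What the analogy cannot tell you**

Here the remainder can lie with different partners, so measuring one interaction more carefully won't reveal it. A double-alanine mutant can lose LC3B binding but preserve most other ATG8 interactions and near-normal function, possibly through residues flanking the core. How often this happens is unknown.

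**What to do**

Construct both the alanine mutant and a deletion spanning about −1 through +8. Test each against LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Your reference must show strongly reduced binding to every paralog that wild type binds, with abundance, localization and DNA binding intact. If both qualify, choose the smaller change.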